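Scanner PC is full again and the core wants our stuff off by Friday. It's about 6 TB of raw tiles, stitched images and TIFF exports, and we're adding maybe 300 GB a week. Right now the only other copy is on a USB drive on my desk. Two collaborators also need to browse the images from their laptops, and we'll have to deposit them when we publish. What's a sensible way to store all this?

Use backed-up institutional storage for the master copy, and ask IT today for about 25 TB to cover the next year.

- Start copying now with robocopy or rclone, since 6 TB takes about a day over gigabit Ethernet. Verify checksums before deleting anything. If IT can't meet Friday, buy a second drive and keep it elsewhere.
- Archive raw tiles, keep stitched images as losslessly compressed pyramidal OME-TIFF, and drop exports you can regenerate.
- Give collaborators browser access through OMERO if your institution runs it. Otherwise, QuPath with a read-only share works.
- Deposit in the BioImage Archive, which is free, and start a spreadsheet of samples, channels and pixel sizes now.

Schedule a nightly transfer and clear verified files weekly so the scanner doesn't fill again.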